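To test whether resting protects cells from stress, people compare cultures classed beforehand as resting or cycling. But stress sends many cycling cells into rest, and their better survival lifts that group's average, shrinking the apparent protection.

I also read about people who feel that a rubber hand, brushed alongside their visible real one, is theirs. A wrong-sided model weakens ownership but largely spares the doubled touch, so averaging both ratings blunts the effect. Each number mixes unlike things.

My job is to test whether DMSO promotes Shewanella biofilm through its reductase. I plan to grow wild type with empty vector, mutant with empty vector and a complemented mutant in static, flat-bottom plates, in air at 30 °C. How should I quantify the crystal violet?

A well is a mixture too, and any unresponsive portion will dilute a responsive one. The oxygen-poor floor corresponds to ownership or the persistently cycling cells, and the air–liquid ring to whatever gets averaged in. Empty vector can thicken that ring enough to hide a twofold DMSO effect, so I could wrongly dismiss the reductase.

Unlike ratings, dissolved stain can't be separated afterwards. I'll photograph dried wells from the side and below, and score ring and floor individually before adding solvent. I'll also run plasmid-free wild type and mutant, with every strain grown with and without DMSO.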